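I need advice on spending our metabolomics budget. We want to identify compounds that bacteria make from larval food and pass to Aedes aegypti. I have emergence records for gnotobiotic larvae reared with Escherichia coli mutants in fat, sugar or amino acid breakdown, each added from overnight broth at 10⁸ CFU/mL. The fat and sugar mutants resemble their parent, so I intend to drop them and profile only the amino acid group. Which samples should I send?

Hold the samples until you have rechecked the shortlist at a low inoculum. Your starting cells probably supplied nutrients made in broth, so you could be discarding the very pathways that process larval food. Sensitive mass spectrometry would not remove that supply. This masking has been seen for fatty acid degradation, while for sugars it remains untested.

Rear individual sterile larvae with each mutant or its parent at 10³ and 10⁸ CFU/mL side by side. Wash the cells, verify doses by plating, equalise food and include uninoculated wells. Raise the low dose only as far as the parent needs for reliable development. Score daily for 14 days across five independent replicates, and plate water over time and fourth instars.

Use a binomial model, `adult ~ strain * dose + (1 | replicate)`, with multiplicity-corrected contrasts within doses. Prioritise mutants that yield fewer adults while proliferating and colonising normally, and confirm them by complementation. Send low-dose samples from those mutants, their parent and the complemented strains. Drop a pathway only when its low-dose interval rules out a meaningful loss.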